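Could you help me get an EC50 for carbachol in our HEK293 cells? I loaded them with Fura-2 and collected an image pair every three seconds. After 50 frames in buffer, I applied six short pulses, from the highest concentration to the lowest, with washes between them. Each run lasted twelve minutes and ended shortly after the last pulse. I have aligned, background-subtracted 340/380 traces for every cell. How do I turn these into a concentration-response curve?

Deal with baseline drift before extracting any peaks. Fura-2's two signals need not fade together, so their ratio can creep up or down. Your weakest responses come last, where the accumulated error is greatest, and subtracting the initial baseline could shift the EC50.

For each run, average the ratio over the cell-covered area and fit D(t) = a·exp(−bt) to the 50 buffer frames, letting b be positive or negative. Keep the washes and closing frames out of this fit, since leftover calcium would be mistaken for drift.

Project D to twelve minutes. Unless its change is negligible beside your smallest response, multiply every cell's trace by D(0)/D(t). Next, subtract that cell's corrected buffer average, discarding points beyond two standard deviations. Now measure the six peaks and fit your Hill curve.

This is a long extrapolation, so confirm that the buffer period is quiet and that unresponsive cells remain level to the end. Finally, repeat the analysis at both ends of b's confidence interval to see how far the EC50 moves.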